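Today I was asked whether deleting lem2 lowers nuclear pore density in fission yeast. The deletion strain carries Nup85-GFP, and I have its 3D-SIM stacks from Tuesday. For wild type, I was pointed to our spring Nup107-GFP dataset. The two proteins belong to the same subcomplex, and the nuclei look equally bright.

Neither similarity makes those counts interchangeable. Each tagged nucleoporin can give its own reproducible count, so I could mistake a marker offset for a phenotype. I need wild-type Nup85-GFP cells imaged beside the mutant, at the same cell cycle stage, with identical detection settings. I will calculate spots per envelope area, divide each density by that experiment's wild-type mean, and report the ratios across independent replicates. Evidence on the size of marker offsets is limited, so I will also include the spring strain and measure ours.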